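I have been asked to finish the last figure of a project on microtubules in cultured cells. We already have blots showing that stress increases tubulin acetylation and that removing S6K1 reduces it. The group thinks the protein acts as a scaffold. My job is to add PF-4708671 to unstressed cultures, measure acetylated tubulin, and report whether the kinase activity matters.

My first thought is that a scaffold should keep working with its active site blocked. But that assumes the drug changes nothing else, so I should go through abundance, activity, phosphorylation and location. The protein stays and catalysis stops. Thr389 phosphorylation, however, goes up, which may draw S6K1 into the nucleus. Stress sends that phosphorylation down. If the useful form is the dephosphorylated one in the cytoplasm, I will be taking it away. I therefore expect less acetylation, even if the scaffold idea is correct.

I will run a three-hour dose series and a time course at 10 µM, with matched vehicle and a separate stressed dish. I need phospho-S6 to confirm inhibition and phospho-Thr389 to see the kinase's state, each with its total. I will normalize acetylated tubulin to α-tubulin and then to vehicle.

This model is largely inference, and a decline would not tell me whether catalysis matters. For that, I will propose rescuing depleted cells with kinase-dead and Thr389 variants, and treating S6K1-deficient cells to look for off-target effects.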